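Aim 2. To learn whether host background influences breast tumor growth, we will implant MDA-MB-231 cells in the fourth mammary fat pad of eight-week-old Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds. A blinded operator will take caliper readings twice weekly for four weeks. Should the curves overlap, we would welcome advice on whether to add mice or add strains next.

Review. Both fallbacks repeat the comparison in the same surroundings. When the effect of one factor depends on another that is held fixed, an experiment can land on the very condition under which the groups behave alike. Enlarging it may then only sharpen a local answer.

Here the fixed condition is the implantation site. This line can grow indistinguishably in the fat pads of these strains, yet form much larger subcutaneous tumors in NOD than in C57BL/6. The fat pad may supply support that restrictive hosts otherwise lack, though that is untested. The evidence is limited to one line, with sex and surgery not separated from site, but you risk dismissing a background effect that exists.

I would spend the extra mice on a second site, preferably from the outset. Keep the fat pad, because neither location reveals everything: loss of host integrin α11 can slow growth there with no detectable effect under the skin. Within each strain, randomize age-matched females to flank or fat pad, giving each 2.5 million cells in 100 µL of PBS. Compare sites around day 21, before large tumors ulcerate, and test the strain-by-site interaction on log volume. Use NOD against C57BL/6 in the flank to check that the assay can reveal a host effect. If the fat pad curves still overlap, report that finding for the fat pad alone.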